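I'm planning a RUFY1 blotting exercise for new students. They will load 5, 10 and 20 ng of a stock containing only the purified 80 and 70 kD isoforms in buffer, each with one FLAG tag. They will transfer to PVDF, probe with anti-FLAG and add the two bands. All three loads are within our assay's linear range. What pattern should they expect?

Overloading is the first thing most people would query, but your loads are in the linear range. I also looked at your assigning bands by size, because molecules that run together get tallied as a single species. For instance, histone H1 with a small piece clipped off can merge with intact H1, hiding a protease's activity.

That kind of error needs another molecule in the sample to supply the misleading signal. HeLa lysate probed with Santa Cruz anti-RUFY1 sc-398740 has one: a non-specific 70 kD band persists after knockdown and compresses fold changes, so only the 80 kD band is counted, as long-isoform RUFY1.

Your stock contains the two isoforms and no other protein, so both bands are what they seem. Have the students subtract background and add them as planned. They should find total RUFY1 signals close to 1:2:4.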